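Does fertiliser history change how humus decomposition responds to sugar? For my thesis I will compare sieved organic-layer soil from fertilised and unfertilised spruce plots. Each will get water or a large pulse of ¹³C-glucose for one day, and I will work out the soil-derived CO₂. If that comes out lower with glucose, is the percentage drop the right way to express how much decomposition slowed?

That percentage describes native carbon respired, and decomposition might even be heading the other way. Large pulses in this soil trim native respiration by around 10–30% over a day while boosting gross nitrogen mineralisation some three to ten times, and the split persists after fertilisation. Most likely the microbes are attacking organic matter for its nitrogen, though they could be reusing their own.

Add a ¹⁵N pool dilution assay for both soils, with triplicates of water, a realistic dose and your large one. Give every jar the same moisture and ¹⁵NH₄Cl. Extract parallel sets in 1 M KCl at 0, 4 and 24 hours, diffuse the ammonium onto acid traps, and check that enough remains to measure. Calling ammonium-N per soil mass M, its ¹⁵N atom% excess E and time t, the gross rate is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ). Stay within a day, as this assumes steady rates and no returning label.

Where the responses conflict, present carbon and nitrogen priming separately, each as glucose minus water, and leave “decomposition slowed” out of your thesis.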